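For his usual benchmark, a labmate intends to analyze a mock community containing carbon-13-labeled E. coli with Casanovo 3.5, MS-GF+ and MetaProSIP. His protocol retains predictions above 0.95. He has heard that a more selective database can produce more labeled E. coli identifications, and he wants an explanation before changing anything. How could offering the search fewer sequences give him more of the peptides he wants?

It happens because sequences compete for each spectrum. His permissive database includes variants that weigh the same as reference peptides and sometimes outscore them. Take those variants away, and the spectra go back to the E. coli sequences. That reassignment is established in this system. Sequencing error is the likely source of the variants, but it has not been confirmed.

He will lose some peptides yet finish with roughly a tenth more labeled reference matches. He should change the protocol to retain only scores above 0.99, then search at a 1% spectrum-level false discovery rate.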